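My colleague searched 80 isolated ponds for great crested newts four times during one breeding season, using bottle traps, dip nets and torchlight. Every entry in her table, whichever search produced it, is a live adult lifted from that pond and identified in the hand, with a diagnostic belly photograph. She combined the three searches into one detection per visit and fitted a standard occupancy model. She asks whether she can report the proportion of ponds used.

Report the estimate from the pooled model as planned. Combining kinds of evidence inflates occupancy when some can be recorded at an empty site, as with old droppings judged fresh or calls drifting in from elsewhere. In that case each kind needs its own true and false detection rates, anchored by observations graded as certain. Here every record is a verified live animal taken from the pond during the visit, so all are already certain. The remaining error is overlooking newts, which her repeated visits and standard model are designed to handle.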